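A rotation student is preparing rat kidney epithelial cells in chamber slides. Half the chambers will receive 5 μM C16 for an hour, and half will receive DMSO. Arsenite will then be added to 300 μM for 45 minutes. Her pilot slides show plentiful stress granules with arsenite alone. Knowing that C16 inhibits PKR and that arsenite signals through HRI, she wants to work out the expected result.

HRI phosphorylates eIF2α, which frees mRNA from polysomes. In the working model, granules appear when free mRNA outstrips its solubilizing proteins. Extra cytoplasmic RNA-binding protein should therefore suppress granules at unchanged phosphorylation. C16, like actinomycin D, brings HuR and TIA-1 out of the nucleus, so she should expect few granules, although kinase specificity predicts plenty.

Because this explanation rests on correlation, she should measure each term. She can blot phospho-eIF2α, score endogenous YB-1 granules, and divide each cell's mean nuclear HuR by its cytoplasmic mean, with and without arsenite. Ratios below DMSO controls reveal relocation.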